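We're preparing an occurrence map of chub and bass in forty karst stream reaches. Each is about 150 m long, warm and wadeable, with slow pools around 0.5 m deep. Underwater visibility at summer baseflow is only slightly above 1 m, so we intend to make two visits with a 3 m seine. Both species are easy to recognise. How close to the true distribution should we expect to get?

Your word "so" carries an assumption, which is that a condition unfavourable to one technique leaves the alternative unharmed. When the drawback is easy to picture for only one of them, people can switch to something that suffers too and was weaker to begin with. Its failures are hard to notice, because a miss and a true absence produce the same record.

Seine detection falls as clarity drops, and the depth of your pools won't help it. Mobile fish probably escape the net while remaining visible, though that hasn't been tested. Expect a map that understates both ranges. For illustration, if each visit detects a species with probability 0.3, two independent visits miss 49% of occupied reaches. At 0.7, they miss 9%.

I would snorkel. For these fishes it remains the better bet at about 1 m visibility, and often gives two to three times the detections of your net, though not everywhere. Measure visibility on arrival, and use capture if it is below 1 m. Otherwise, move upstream at roughly 2 m per minute in good light. Keep both visits, record clarity, depth, velocity and temperature, and fit an occupancy model to see whether either species needs a third.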